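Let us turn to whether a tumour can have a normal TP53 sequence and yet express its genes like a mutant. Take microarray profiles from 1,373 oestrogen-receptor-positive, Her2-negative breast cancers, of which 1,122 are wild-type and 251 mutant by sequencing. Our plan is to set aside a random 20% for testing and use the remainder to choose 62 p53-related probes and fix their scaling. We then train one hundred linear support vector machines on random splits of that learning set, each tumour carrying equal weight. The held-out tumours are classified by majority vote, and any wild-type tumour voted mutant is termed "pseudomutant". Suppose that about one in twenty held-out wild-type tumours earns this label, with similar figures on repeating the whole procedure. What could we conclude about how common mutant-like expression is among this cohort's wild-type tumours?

I'll follow a mutant-like tumour through to the count. Its RNA is mixed with stromal RNA, which can dilute the signal, and selecting 62 probes leaves behind whatever they don't capture. Selection and scaling use only the learning set, so leakage doesn't worry me.

Next comes the boundary. With equal weight per tumour, wild-types outweigh mutants about 4.5 to one, and any mutant-like wild-types in training actively teach the machine to call that profile wild-type. Where the classes overlap, the boundary therefore moves into mutant territory. Voting and repetition preserve this shift, because every model shares it. Finally, intermediate scores vanish into a yes or no, leaving about 11 of 224 held-out wild-types.

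Is the shift large enough to matter? It would be minor if the classes separated cleanly, but varied mutations and shared proliferation programmes make that unlikely. As a rough illustration, take two bell curves 1.5 to 2 standard deviations apart. A boundary reflecting this imbalance flags about 4% of wild-types while recognising only 40–60% of real mutants. A balanced boundary flags about 16–23%, with no change in biology.

I can conclude only that about 5% cross this particular, conservative boundary. It probably undercounts tumours resembling typical mutants, and it doesn't establish a distinct subgroup, since overlapping tails alone could produce it. I would check sensitivity on the held-out mutants, retrain with balanced class weights, and report both score distributions and the wild-type fraction at stated mutant sensitivities.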